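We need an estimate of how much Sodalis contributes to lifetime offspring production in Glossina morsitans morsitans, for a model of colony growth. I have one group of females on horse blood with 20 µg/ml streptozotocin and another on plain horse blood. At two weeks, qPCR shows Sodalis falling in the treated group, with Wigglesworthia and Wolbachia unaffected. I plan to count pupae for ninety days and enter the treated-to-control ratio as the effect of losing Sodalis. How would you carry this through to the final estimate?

That ratio would blame the loss of Sodalis for sterility caused by the drug, and your model would wrongly predict collapse. Females fed 2.5–20 µg/ml develop ovarian atrophy and leave no more than one larva each, while controls go on depositing. Wigglesworthia stays normal throughout, so your qPCR does not show that the treatment is harmless. You need to establish a fertile cleared line and measure its untreated descendants.

1. Begin again with freshly emerged flies, adding just 0.5 µg/ml to all meals at intervals of about 48 hours. This maintains reproduction while yielding Sodalis-free young. Maintain a parallel untreated line from the same stock.
2. Pair the females with males on day three or four, and continue the medicated meals as they reproduce.
3. Check larvae per surviving female against the untreated line in each cycle, for two cycles at minimum, since the first can succeed at a sterilising dose. This also tests a regimen whose support comes from only one colony. If larvae stop appearing, inspect dissected ovaries and assay Wigglesworthia to help tell toxicity from symbiont depletion.
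4. Collect every pupa, including those from your present cages, and keep the groups and cycles apart.
5. Identify cleared offspring cohorts using single-copy exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls. Require their Wigglesworthia and Wolbachia copies per host genome to resemble those of age-matched controls.
6. Interbreed those cohorts with no further drug. Confirm that their progeny lack Sodalis, and repeat the screen fortnightly.
7. Run your ninety-day count on these confirmed descendants and the parallel line, using replicate cages matched for age, density and blood batch.

For each cage, divide total pupae by the starting number of females. Divide the cleared line's mean by the control mean, and calculate its uncertainty with cages as the replicates. That gives the ninety-day effect for your model. For a true lifetime figure, keep counting until the females die.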